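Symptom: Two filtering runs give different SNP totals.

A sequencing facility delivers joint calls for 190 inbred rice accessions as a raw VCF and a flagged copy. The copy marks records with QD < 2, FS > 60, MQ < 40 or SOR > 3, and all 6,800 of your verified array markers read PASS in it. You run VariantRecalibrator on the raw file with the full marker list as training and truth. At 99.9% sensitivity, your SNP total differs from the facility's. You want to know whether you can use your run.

Assessment: A different total is expected. Fixed thresholds judge annotations one at a time, whereas recalibration scores them jointly.

A marker list can inflate the total when it includes real polymorphisms that are badly called in the cohort. The model learns their defects, and the tranche threshold drops far enough to preserve them. The remedy in that case is to hard-filter the markers before training. Here, however, every marker already passes those filters in these same calls. Screening would return an identical list, so keep the resource and finish the usual checks.

Action:

1. Read the log to confirm that the model converged in SNP mode.
2. Record the settings. A prior of 13 represents about 95% confidence. Typical starting annotations are QD, FS, SOR, MQ, DP, MQRankSum, ReadPosRankSum and InbreedingCoeff.
3. Make a reference SNP set from the accessions with the highest coverage. Require that sites pass the fixed thresholds, have no missing calls, carry at least two copies of the minor allele and are heterozygous in no more than 20% of samples.
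4. Separate out the SNPs unique to your run and those unique to the facility's. Leaving the shared majority in would make the two results look alike.
5. Run a principal component analysis and plot linkage disequilibrium against distance for each unique set and for the reference, using the same accessions.
6. Accept your run if its SNPs recover the reference groups and show comparable decay. If the groups smear together or the curve drops much sooner, apply a stricter tranche, such as 99.5% or 99%, and look again.

Limits: These patterns do not measure the error rate directly, and the reference shares the facility's filtering assumptions. Treat them as a practical check on tranche choice. The difference in totals alone gives no reason to rebuild the marker list.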